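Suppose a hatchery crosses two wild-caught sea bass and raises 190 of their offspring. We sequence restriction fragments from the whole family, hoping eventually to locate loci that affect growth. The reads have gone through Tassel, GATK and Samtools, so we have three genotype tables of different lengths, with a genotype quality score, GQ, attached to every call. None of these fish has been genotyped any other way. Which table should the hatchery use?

You may want to compare the segregating markers that all three report. But a caller that invents heterozygotes does most of its damage at monomorphic sites, which that comparison discards. It can match its rivals at real markers while producing tens of times more false SNPs, even at GQ 99. That figure rests on limited evidence from older software, so measure it in your own fish.

First remove unrelated or badly sequenced animals, repeats and sites fixed for the alternative allele. Filter on GQ and keep sites called in at least 80% of fish. With n fish called, heterozygosity, Ho, is heterozygotes over n, and minor allele frequency, MAF, is minor copies over 2n.

Now let Mendel sort every site. Below Ho 0.2, assume AA×AA, so each call carrying the minor allele is wrong. Above 0.8, assume AA×aa, so homozygous offspring and heterozygous parents are wrong. Between them lie the mappable sites. There, MAF up to 0.37 means AA×Aa, where you count minor homozygotes and inconsistent parents. Higher MAF means Aa×Aa, where you count homozygous parents.

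Repeat at several cutoffs, keep the tallies separate, and compare callers where they deliver equal numbers of mappable calls.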